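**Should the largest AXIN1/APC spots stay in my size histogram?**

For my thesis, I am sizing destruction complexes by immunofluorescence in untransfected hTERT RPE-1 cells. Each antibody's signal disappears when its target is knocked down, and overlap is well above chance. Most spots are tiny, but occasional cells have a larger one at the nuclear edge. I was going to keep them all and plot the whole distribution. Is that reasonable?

**Accepted answer**

Yes, keep them. Neither size nor a perinuclear address is grounds for discarding an object.

There is a setting where large spots need their own category. HEK293-derived lines express adenoviral E1B-55k, which can package native AXIN1, APC, DVL2 and tankyrase into a body several micrometers across that passes controls like yours. Experience with this is mixed, so check with an E1B-55k antibody whenever you use such a line. RPE-1 cells, however, were immortalized with telomerase and lack E1B-55k. That explanation is unavailable here, and the extra stain would tell you nothing.

Carry on with consistent 3D segmentation, and look through the slices to make sure the larger objects are not neighbors merged by the software. Plot every accepted spot, give the median and interquartile range, and show independent experiments separately. Measure your point spread function with subresolution beads and mark that limit on the histogram, because the tiniest apparent diameters reflect the optics. In the legend, call the spots candidate complexes and note that unresolved ones may contribute to the diffuse staining.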